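DNA from a sheep's nasal swab can test negative for mycoplasma when used neat, yet positive when diluted tenfold. Something in the purified extract, possibly background DNA, holds back the PCR. Purification can thus deliver both a target and something that hides it.

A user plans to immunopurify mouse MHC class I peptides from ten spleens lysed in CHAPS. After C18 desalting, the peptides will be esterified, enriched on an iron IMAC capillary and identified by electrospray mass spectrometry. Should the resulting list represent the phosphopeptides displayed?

Here too, one purification stands between a crude extract and a sensitive measurement, and whatever survives it can weaken the signal. With human material, C18 passes along detergents and polymers that probably suppress ionisation, so we suspect the mouse list will be short. C18 can also lose hydrophilic peptides, which no dilution would restore.

We recommend a hydrophilic interaction (HILIC) tip. Load in 90% acetonitrile with 20 mM ammonium formate, pH 3, and elute with 50% acetonitrile/0.2% acetic acid. The evidence is thin, so compare both cleanups on a split sample, looking for weaker polymer ladders and more identifications. Include 100 U/mL Benzonase and 2 mM MgCl₂ at lysis to keep DNA from blocking the capillary, and limit each of the two esterification rounds to 15 minutes.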